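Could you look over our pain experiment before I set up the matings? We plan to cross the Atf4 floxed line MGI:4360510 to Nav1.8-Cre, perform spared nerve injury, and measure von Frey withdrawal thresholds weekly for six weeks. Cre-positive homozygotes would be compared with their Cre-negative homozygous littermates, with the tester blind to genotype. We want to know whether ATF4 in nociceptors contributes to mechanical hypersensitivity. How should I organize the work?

First, blot ATF4 in lumbar ganglia from about three Cre-negative homozygotes and three true wild-type littermates, on both the injured and uninjured sides. Use p-c-Jun to confirm the injury. The wild types must give a clear ATF4 band, so include ganglia taken 24 hours after sciatic crush, a condition known to induce it.

This comes first because there is a colony of this line whose homozygotes show no detectable ATF4 induction in ganglia after crush, without any Cre. Expect the same deficiency in your injury model until you have checked. Equal withdrawal thresholds in your two groups could simply mean that both lack ATF4, however much it matters for pain. Poor growth and survival have also been reported in these homozygotes, so assume the defect reaches beyond nociceptors.

If your homozygotes match the wild types, verify that Cre removes the protein and run the behavior as planned. If their band is faint or missing, keep wild-type controls and move the nociceptor question to a validated allele or targeted knockdown. Postpone the large matings until you have that blot.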